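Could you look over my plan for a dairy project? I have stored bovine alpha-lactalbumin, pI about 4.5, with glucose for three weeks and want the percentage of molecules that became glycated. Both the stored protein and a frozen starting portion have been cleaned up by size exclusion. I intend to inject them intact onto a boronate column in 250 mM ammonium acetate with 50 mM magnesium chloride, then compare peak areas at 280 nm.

That much salt can make an acidic protein stick without any attached sugar, inflating your percentage. Leave out the magnesium and begin with 100 mM ammonium acetate, pH 8.6, which can still capture most glycated molecules. Run both portions at several concentrations, keeping the one where the frozen protein binds least and replicates still agree. Elute with 400 mM sorbitol, since less may leave protein behind. Report bound area divided by total area for both portions. These settings rest on one enzyme, so check your bound and unbound fractions by intact mass spectrometry.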